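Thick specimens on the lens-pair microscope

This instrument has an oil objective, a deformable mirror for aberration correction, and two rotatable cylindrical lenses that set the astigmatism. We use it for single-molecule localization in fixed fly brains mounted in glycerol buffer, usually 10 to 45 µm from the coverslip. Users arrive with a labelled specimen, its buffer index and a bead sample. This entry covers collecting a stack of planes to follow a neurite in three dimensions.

Set the lenses for stronger astigmatism as depth increases. The mirror leaves higher-order spherical aberration that rounds the spots, whichever component supplies the astigmatism. A fixed setting compresses z, and recalibration cannot restore the weakened signal.

1. Record wx − wy, the spot width difference, against z using coverslip beads. This is the curve to preserve. Also calibrate lens angle against astigmatism amplitude so that you can apply calculated values.

2. Simulate spots at each depth d, preferably vectorially, using W = d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)]. This is the path error for sample index ns, oil index ni and normalized pupil radius ρ. Keep NAρ below ns.

3. Refocus the simulation and subtract only the modes our mirror corrects. Removing everything would hide the residual you need to allow for.

4. Try a range of amplitudes, fit the spots with our localization software, and tabulate the best match to the reference at each depth. This table matters most, because axial precision depends on the curve's slope. Recalculate it whenever the optics, buffer or corrected modes change.

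5. Measure the site's depth and set the lenses to zero astigmatism, so that the mirror will not cancel their effect. Pre-correct spherical aberration, then optimize on blinking molecules.

6. Turn the lenses to the tabulated setting. Confirm that spots elongate in perpendicular directions above and below focus, and that stage steps, scaled for focal shift, give matching z shifts. These checks test the simulation against your specimen.

7. Record overlapping planes, assign z from the matched curve, correct drift and focal shift, and merge. Shared neurites should coincide, whereas disconnected slabs suggest inadequate encoding.

8. Choose a shallower site if background overwhelms the flashes, as it can beyond about 50 µm. Extra astigmatism cannot remove background.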